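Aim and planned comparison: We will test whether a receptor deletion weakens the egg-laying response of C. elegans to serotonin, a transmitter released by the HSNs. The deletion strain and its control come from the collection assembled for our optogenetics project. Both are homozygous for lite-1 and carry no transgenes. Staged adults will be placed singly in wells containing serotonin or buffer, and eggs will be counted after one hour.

Choice of animals and analysis: Heterozygous cross progeny are the default when HSNs are driven with the integrant wzIs30, because bench observation, though unquantified, shows abnormal HSN development in some homozygotes. Our strains contain no insertion, so neither excess transgene expression nor an insertion-linked mutation can arise as a confounder. We will take animals directly from the self-fertilizing stocks, compare serotonin with buffer within each genotype, and report the difference between those responses, with its confidence interval, as the effect of the deletion.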